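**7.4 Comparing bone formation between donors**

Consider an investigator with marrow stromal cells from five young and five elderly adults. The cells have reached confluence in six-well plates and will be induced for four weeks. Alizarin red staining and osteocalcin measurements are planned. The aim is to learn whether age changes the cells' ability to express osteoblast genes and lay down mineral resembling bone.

Add 3 mM sodium phosphate, pH 7.4, in place of β-glycerophosphate. The traditional ester yields phosphate unevenly between donors, over time and across feeds. Since phosphate influences osteocalcin expression, unequal exposure can masquerade as an age effect.

At harvest, dissolve the deposits in hydrochloric acid, determine calcium and phosphate colorimetrically, and divide moles of calcium by moles of phosphate. Bone gives about 1.63. A substantially smaller figure indicates probable precipitation, even when stains and infrared spectra appear satisfactory.

Published findings vary, so confirm locally that medium phosphate stays stable and the ratio approaches bone's.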